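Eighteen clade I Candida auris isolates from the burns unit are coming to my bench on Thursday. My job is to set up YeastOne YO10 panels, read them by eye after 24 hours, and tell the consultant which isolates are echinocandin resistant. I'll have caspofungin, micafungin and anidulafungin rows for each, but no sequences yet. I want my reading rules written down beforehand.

Pink comes from metabolism, and it can appear even where growth is reduced. Roughly a third of clade I FKS1 wild types turn every caspofungin well pink and falsely look resistant. Real mutants can match that color, so I can't dismiss it.

For those rows, I'll record the lowest concentration that roughly halves growth against the drug-free well, noting this off-label endpoint. Its reliability across laboratories is unsettled, so I'll check it on sequenced controls. On all eighteen panels, I'll read micafungin and anidulafungin by color and flag either above 0.25 mg/L.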